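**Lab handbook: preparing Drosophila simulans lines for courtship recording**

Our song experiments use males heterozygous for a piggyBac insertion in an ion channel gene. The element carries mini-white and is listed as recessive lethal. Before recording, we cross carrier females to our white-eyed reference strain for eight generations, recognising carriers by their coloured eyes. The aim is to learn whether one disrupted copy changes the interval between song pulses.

Eye colour is the only thing being tracked here, and any mini-white element supplies it. Recombination in females can separate your allele from an undocumented, darker insertion.

1. Compare eyes every generation within one age and sex, because both affect pigment.
2. Found a line from each shade, since the faintest may hold the channel allele.
3. Once founders have bred, run PCR across the transposon–gene junction, which identifies the site. Add transposon-internal and genomic reactions to recognise other insertions and failed extractions, and include both parental strains.
4. Keep junction-positive lines. Lethality cannot guide you, because each insertion may kill homozygotes.
5. Cross until carriers give a single shade, then retest, since early positives may hold both elements.
6. Measure channel mRNA against wild-type siblings. A drop of just a quarter is plausible, whereas a rise calls for another genotype check, because wrong lines can overexpress the target.

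This precaution rests on slim evidence from D. melanogaster. Check copy number to exclude extra elements that look alike or are tightly linked.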